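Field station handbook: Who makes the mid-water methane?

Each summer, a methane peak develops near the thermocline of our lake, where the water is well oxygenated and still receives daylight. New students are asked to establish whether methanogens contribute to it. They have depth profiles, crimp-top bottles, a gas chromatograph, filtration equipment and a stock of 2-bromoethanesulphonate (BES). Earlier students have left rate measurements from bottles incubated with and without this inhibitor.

1. Prepare controls and 0.5 mM BES bottles in both light and darkness. Besides inhibiting methanogens, BES can drive production far above control levels, even where methanogen activity is undetectable. Dark bottles help you check whether light matters, as the mechanism remains uncertain.

2. Collect filters at setup and completion, especially from controls, and quantify mcrA and methanogen 16S rRNA genes and transcripts. Never skip this step, because the gas data alone cannot identify the producers.

3. Sacrifice triplicates several times during the first day, monitoring oxygen. Use two-sided tests on the slopes, since BES can move them either way.

4. Record control minus BES as a net effect. It equals eM − S, with M the methanogenic rate, e the fraction inhibited, and S the net production that BES adds. A zero could be two effects offsetting each other, so it places no ceiling on M, even with a fully effective inhibitor.

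5. Conclude that methanogens are minor only if adequately sensitive assays miss them. Expression combined with a BES-induced decrease supports their involvement without measuring their share.

6. Repeat through the season, because stimulation is too variable for a standard correction.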